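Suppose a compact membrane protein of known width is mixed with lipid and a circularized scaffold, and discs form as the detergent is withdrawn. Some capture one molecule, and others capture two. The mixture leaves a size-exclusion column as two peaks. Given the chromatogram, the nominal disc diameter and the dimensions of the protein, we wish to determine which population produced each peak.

Equating more protein with earlier elution can misidentify both peaks, because it leaves the lipid out of the accounting.

Begin with a disc of diameter D, in nanometers. Its belt encloses at most A = π(D − 2)²/4. If n proteins each occupy a footprint P, pore included, then A − nP remains for each leaflet. With a ≈ 0.6 nm² per lipid, the disc holds N = 2(A − nP)/a lipids.

Since the closed belt caps A, each added copy costs 2P/a lipids and gains no disc area. When the copies side by side reach D − 2, the belt tends to become oval. An oval encloses less than a circle of equal perimeter, so still more lipid is lost.

It follows that, if the loss is substantial and little protein protrudes, the later peak should provisionally be assigned two copies. Such discs may even co-elute with one-copy discs from a smaller scaffold.

This argument is geometric and has limited experimental backing. Test the assignment by counting copies in cryo-EM class averages of each peak.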